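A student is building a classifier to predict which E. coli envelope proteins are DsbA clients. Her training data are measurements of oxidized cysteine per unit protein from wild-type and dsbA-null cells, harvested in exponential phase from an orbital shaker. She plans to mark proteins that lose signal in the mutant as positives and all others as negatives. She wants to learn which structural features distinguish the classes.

**1. What would a classifier trained immediately get wrong?**

It would learn from false negatives. Some clients become oxidized without DsbA in shaken cultures, probably by air, even when aeration is equal. The resulting features could reflect ease of background oxidation more than recognition by DsbA.

**2. How should she obtain better training labels?**

She should grow both strains from thin inocula in brim-full, sealed screw-cap tubes, beside an aerobic pair. She should quench growing cells in cold TCA immediately upon opening, repeat the assay and normalize to abundant cytoplasmic proteins. Within each condition, a reproducible wild-type-to-mutant ratio of at least 1.5 identifies a candidate. Proteins that qualify only in tubes must leave the negative class, as should those that disappear in the mutant.

**3. How far can she trust the revised classes?**

They remain provisional, because support for the oxygen effect comes from one strain background. She should verify that sealing deepens the mutant's loss of OmpA signal. Her model will then predict dependence under low oxygen, which need not hold in air.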